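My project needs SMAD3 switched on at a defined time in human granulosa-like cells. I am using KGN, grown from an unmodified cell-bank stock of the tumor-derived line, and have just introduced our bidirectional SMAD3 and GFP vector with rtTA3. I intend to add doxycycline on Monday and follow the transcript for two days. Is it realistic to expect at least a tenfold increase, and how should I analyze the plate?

Yes, that is realistic, since a working Tet-On construct commonly gives about 10- to 100-fold. The forecast would change in a host such as HGrC1, whose immortalization machinery supplies tTA and keeps Tet-responsive promoters running without the drug. Your KGN stock came from a tumor and had no regulators introduced, so rtTA3 is the only Tet activator present. Keep your design.

Grow the cells in tetracycline-free serum. On Monday, harvest a starting sample and divide the remaining wells between doxycycline and vehicle. Collect both groups after 24 and 48 hours, noting GFP as you go. Use primers specific to the introduced SMAD3 so that endogenous transcript does not shrink the apparent response.

Subtract the reference Ct from the transgene Ct to obtain each ΔCt. The fold increase is 2^(vehicle ΔCt − doxycycline ΔCt), so tenfold corresponds to a gap of about 3.3 cycles. Confirm that the vehicle wells sit well below the treated ones, then choose the earliest harvest that gives enough expression for your downstream assay.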